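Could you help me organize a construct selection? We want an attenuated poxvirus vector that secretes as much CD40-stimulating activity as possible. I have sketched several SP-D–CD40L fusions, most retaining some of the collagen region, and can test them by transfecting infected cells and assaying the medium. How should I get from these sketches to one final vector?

Screen for function, but if a collagen-containing fusion wins, also build a virus with a flexible linker replacing the collagen. In HeLa cells with Copenhagen vaccinia, designs carrying the 12-repeat segment G79–P114 lead as plasmids, yet yield less protein as recombinants and fall well behind the linker design. Other systems need their own comparison. Seed cells identically, infect with each recombinant at a multiplicity of 0.1, and collect the medium after 48 hours. Measure activity, check secreted protein by immunoblot, and let the viruses' output determine your final vector.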